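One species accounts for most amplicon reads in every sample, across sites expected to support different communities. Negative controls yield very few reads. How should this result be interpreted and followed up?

Treat the dominance as a probable technical artefact until an independent method confirms it. Clean negatives argue against general reagent contamination, but they only test the steps they went through. First, inspect the dominant sequence variants and BLAST them, since their identity often settles the matter.

The main possibilities, in rough order, are these:

1. Host or other off-target DNA is being amplified. Chloroplast and mitochondrial reads commonly swamp 16S libraries from host material. Filter them out if enough reads remain, or use blocking oligos or more selective primers.
2. Contamination entered at a step the controls missed. Suspect sampling gear, filters or preservative, especially if one exact variant dominates everywhere. A match to a lab strain, spike-in or earlier amplicon is also telling. Run blanks through the entire procedure, replace the source and process reserve material.
3. The analysis is merging different organisms. Many distinct variants with one name suggest a sparse database or overconfident classifier. Reclassify against a broader reference, and check whether trimming or merging discarded other taxa.
4. The PCR favours that species. Better primer matches, a shorter product or more gene copies can inflate its share. Test a mock community containing it, and try fewer cycles and another primer pair.
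5. It really dominates the tubes. It may have grown during transport or be abundant at every site. Check dominance against time before freezing, and preserve future samples on collection.

If the sequence checks don't explain it, re-extract about six samples from contrasting sites, with full process blanks and a mock community. Sequence them with both primer pairs and compare species-specific with total qPCR. Agreement across methods, confirmed in freshly preserved samples, supports real dominance.

Meanwhile, compare sites with and without that species, provided enough reads remain, and report both. The expected differences may be present among the rarer taxa.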